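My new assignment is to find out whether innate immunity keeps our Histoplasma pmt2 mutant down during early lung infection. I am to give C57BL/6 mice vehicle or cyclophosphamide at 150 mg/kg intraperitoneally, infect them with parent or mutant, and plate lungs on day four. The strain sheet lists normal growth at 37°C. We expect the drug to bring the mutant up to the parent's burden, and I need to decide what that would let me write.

The strain sheet stops at 37°C, but a mouse climbs from about 36.5°C by day to nearly 38°C at night. This mutant barely grows on agar at 38°C, and cyclophosphamide cools mice by about 1°C within a day. I do expect full rescue, then, but most likely because the animals are cooler. Loss of several overlapping defenses could also produce it.

Before infecting, I'll run dilution spots and broth curves for parent, mutant and complemented strains at 36, 37 and 38°C, checking the medium with a calibrated probe. I need the spots because broth can show a milder defect. Across three independent runs, I'll divide mutant growth rate by parent growth rate, since the parent slows with heat too, and look for a falling ratio that complementation corrects.

I'll also record core temperatures in both treatment groups, day and night, before and throughout infection. Readings during working hours would miss the peak. With selective failure at 38°C confirmed, I'll write that body heat probably limits the mutant and that rescue does not establish immune control.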